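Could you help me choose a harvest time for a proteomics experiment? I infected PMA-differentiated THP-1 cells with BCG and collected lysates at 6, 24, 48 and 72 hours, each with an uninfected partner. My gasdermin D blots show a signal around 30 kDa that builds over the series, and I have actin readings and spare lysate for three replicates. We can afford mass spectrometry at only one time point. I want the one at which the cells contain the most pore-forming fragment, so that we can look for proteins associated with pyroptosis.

Before booking the run, establish how much of that signal is the fragment you want. Mycobacteria-infected THP-1 cells can contain two gasdermin D species at 30–32 kDa, with only the upper matching the pore-forming fragment. Two different antibodies can recognize both, so reprobing will not settle it. If the lower species accumulates on a different schedule, the combined signal could peak on the wrong day.

1. Make a reference by treating differentiated THP-1 cells with 100 ng/mL LPS for four hours, followed by 20 µM nigericin for 30 minutes. This lysate must go on every gel, because it shows where the canonical fragment runs.

2. Load it beside your infected and uninfected pairs on 12% Bis-Tris gels, at 20 µg per lane. Run far enough to separate bands 1–2 kDa apart, and keep exposures short.

3. At each time point, find the band level with the reference. A lone band could be either species or an unresolved pair. When in doubt, mix sample and reference in one lane and see whether the bands coincide.

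4. Measure only the matching band and divide by actin. For fold change, divide this by the same ratio in the uninfected partner. If the uninfected signals are at background, keep band/actin. Record any other band separately as unassigned, since its activity is unknown.

5. Choose the time at which matching band/actin is consistently highest across replicates.

6. Before describing the proteome as pyroptotic, test whether gasdermin D knockout or inhibition reduces LDH release at that time. Confirm similar bacterial uptake, and check that any inhibitor still blocks LPS plus nigericin killing after an equally long incubation.

Evidence for the doublet is limited to THP-1 cells and is thin even there. If your well-resolved rerun shows one band aligned with the reference, ordinary densitometry will serve.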